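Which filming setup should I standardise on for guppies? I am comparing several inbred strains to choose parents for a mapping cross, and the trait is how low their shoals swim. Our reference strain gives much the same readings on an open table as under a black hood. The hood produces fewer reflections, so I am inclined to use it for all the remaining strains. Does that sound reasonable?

Film every strain both on the open table and under the hood before choosing parents. Your reference strain's indifference says nothing about the others. Shelter may hide a strong tendency to stay low, or bring out surface swimming that you would otherwise miss. Keep the tank and water level constant, match brightness, and use fresh shoals. For each depth third, calculate strain minus reference in both setups, with shoals as replicates, and compare those differences. The precedent is narrow and comes from zebrafish, so this comparison is also your check in guppies.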